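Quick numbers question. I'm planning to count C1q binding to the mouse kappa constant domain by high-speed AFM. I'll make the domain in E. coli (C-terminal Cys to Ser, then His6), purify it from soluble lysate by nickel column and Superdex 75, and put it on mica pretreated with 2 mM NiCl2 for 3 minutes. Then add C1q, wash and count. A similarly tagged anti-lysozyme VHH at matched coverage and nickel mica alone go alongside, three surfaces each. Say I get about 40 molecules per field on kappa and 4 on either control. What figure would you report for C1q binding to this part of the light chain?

Your two controls agree at 4 per field, so a small His-tagged immunoglobulin domain adds nothing detectable to the nickel mica background. That background is only a tenth of your kappa count.

I did consider whether the bacterial domain could be misfolded and sticky. However, this roughly 12-kDa domain folds well alone, and the cysteine you are replacing normally links to the heavy chain, leaving the internal pair intact. That internal disulfide may form incompletely in the cytoplasm, but this mainly lowers stability. Soluble protein from the monomer peak on Superdex 75 is unlikely to be misfolded enough to explain the result.

Saturation also looks unlikely. C1q is roughly 30 nm across, so 40 molecules cover about 0.03 µm², around a tenth of a field if yours is 500 nm square. Washing and imaging take minutes, whereas weak contacts last seconds or less, so you will count the stably retained molecules, probably held through several heads by neighbouring domains. That makes the count a measure of retention, from which you cannot derive an affinity.

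I would report about 36 C1q molecules per field above background, or tenfold over either control, giving the raw 40 and 4, the spread across surfaces, field area, C1q concentration and wash timing. Describe it as binding to the isolated, immobilised kappa constant domain, since CH1 covers part of its surface in an intact antibody.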